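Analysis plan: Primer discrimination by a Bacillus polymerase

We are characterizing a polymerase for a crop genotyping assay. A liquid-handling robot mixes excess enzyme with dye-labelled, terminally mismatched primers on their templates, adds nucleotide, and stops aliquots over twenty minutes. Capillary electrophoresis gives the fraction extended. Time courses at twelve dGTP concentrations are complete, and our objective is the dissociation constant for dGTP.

The conventional analysis equates the half-saturating concentration with Kd because chemistry is slow, but this assumes that nucleotide does nothing except fill the active site. Weak binding of another nucleotide that hastens incorporation could inflate the estimate as much as roughly tenfold without spoiling the fit. That mechanism is not established for this enzyme.

We will therefore designate the electrophoresis value Km and determine affinity separately. Enzyme carrying a fingers-domain dye, checked for activity and fidelity, will be titrated on excess dideoxy-terminated DNA, beginning well under Km. Signals will be corrected for dilution and inner-filter absorption.

Stopped-flow rates at constant free magnesium will be fitted to kobs = kclose[dGTP]/(Kground + [dGTP]) + kopen. A nucleotide trap will verify the opening rate, and Kground/(1 + kclose/kopen) will be compared with the titrated net Kd. Repeating the series with extendable primer will expose dideoxy artifacts.

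One numerically integrated model must then account for both fluorescence and product. An activated pathway will be retained only if simpler schemes fail and confidence contours constrain it. Both dissociation constants will be tabulated beside Km, by primer.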